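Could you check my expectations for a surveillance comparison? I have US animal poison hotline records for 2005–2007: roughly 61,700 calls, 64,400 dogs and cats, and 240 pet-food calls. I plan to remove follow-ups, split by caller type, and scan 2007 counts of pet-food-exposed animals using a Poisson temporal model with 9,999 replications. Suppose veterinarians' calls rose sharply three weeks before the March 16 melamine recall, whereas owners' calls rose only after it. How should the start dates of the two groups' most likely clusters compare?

Let's start with what the scan picks: the window whose excess over expectation gives the highest likelihood ratio. With 240 calls over three years, we average about 1.5 a week across both groups, so a sharp, sustained rise should stand out.

Could one multi-pet household fake an early cluster? Overall we have only about 1.04 animals per call. Shared food will push that higher, making the Poisson p-values somewhat optimistic, but we would need a large household or cattery to create a cluster. Here the veterinarians' calls themselves rose, so household counting cannot explain the rise. Rerunning with one case per call checks its influence.

Could recall publicity pull the veterinarians' window later? It could if the later surge dwarfed the early rise. Roughly, if post-recall calls run at ten times baseline, the earlier weeks need about four times baseline to be included. A sharp rise from such a low baseline probably clears that.

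So we should expect the veterinarians' most likely cluster to start in late February, around February 23, and the owners' on or shortly after March 16. That is a lead of about three weeks, with sparse counts and the time aggregation blurring the exact dates.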